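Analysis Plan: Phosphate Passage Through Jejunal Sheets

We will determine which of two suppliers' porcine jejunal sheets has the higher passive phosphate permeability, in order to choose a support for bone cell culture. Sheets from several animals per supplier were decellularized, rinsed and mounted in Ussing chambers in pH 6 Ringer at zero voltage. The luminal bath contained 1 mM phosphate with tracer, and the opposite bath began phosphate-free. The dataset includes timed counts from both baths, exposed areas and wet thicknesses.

Permeability will be calculated directly from the recorded flux. In living jejunum, flux at 1 mM can include a large contribution from saturated carriers, and calling it passive requires a matching flux under the reversed gradient. These sheets were decellularized, so no transcellular route remains and reverse runs are unnecessary.

1. Counts will be corrected for background and radioactive decay, then converted to moles of phosphate. Receiver totals will include material withdrawn during earlier sampling.

2. A line will be fitted to each sheet's cumulative transfer over its steady interval. The interval will begin after the lag and end before the receiver reaches 10% of the donor concentration. The slope divided by exposed area will give the flux, J.

3. Passive permeability will be calculated as P = J/ΔC, where ΔC is the mean concentration difference over that interval. While transfer is slight, this is effectively the donor concentration of 1 µmol per cm³.

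4. Tracer recovery will be checked by summing both baths and all samples. Poor recovery will prompt a check for binding or precipitation. Sheets with visible holes or failed seals will be excluded by someone unaware of the supplier.

5. Replicate sheets will be averaged within each animal. Suppliers will be compared on the log scale, and the result will be presented as a permeability ratio with a 95% confidence interval.

6. A secondary analysis will compare P multiplied by wet thickness, to indicate whether any difference reflects the matrix itself or simply a thinner sheet. Unstirred fluid adds resistance to diffusion, so stirring conditions will be reported.

We will prefer the more permeable material if the interval excludes one, and otherwise decide on handling and cost. The coefficients will describe the bare support at pH 6 and will need to be measured again once it carries cells.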